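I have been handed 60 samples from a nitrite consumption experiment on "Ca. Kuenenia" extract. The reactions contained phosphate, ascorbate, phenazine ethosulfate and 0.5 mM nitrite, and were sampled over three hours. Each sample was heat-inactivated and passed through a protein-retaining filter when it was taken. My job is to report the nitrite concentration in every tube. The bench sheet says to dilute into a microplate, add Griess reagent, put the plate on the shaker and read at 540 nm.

These numbers come from two separate reactions: the enzyme consumes nitrite in the vial, and the leftover nitrite forms a dye in the plate. Which of them would I be shaking?

It matters because active anammox extract has been seen to reduce nitrite more slowly when shaken. The evidence is limited and the reason unknown, but if I were running the incubations, I would give them a large headspace and leave them standing.

My samples, however, were heated and filtered at collection. Enzymatic turnover ended then, so there is no activity left to lose. Shaking now just spreads the reagent evenly, and I will follow the sheet.

I will dilute the samples twentyfold, which brings the highest to about 25 µM. Since ascorbate can interfere with color development, I will prepare standards and blanks in the same reaction mixture, treated and diluted identically. Then I will add reagent, shake, allow the full development time and read. Each concentration is the blank-corrected absorbance divided by the standard curve's slope, multiplied by 20.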